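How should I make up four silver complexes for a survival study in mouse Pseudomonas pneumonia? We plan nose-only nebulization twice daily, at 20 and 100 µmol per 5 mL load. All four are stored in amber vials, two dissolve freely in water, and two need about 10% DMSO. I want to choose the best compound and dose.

Best answer: When only some candidates need an additive, it is tempting to give it to all for fairness. But equal exposure need not mean equal effect. An additive can handicap one treatment and spare another, and testing it alone won't tell you.

In your model, 10% DMSO appears to cost soluble silver complexes most or all of their high-dose benefit, turning the dose response backwards. The evidence is limited and the reason unknown, but a uniform vehicle could make you discard your best dose.

So dissolve the soluble two in sterile water. Dissolve the others in DMSO and dilute to the lowest common percentage that holds 100 µmol per load. Give each vehicle a concurrent infected sham, with about 1 mM phosphate if needed for nebulization. Put the soluble compounds in DMSO only as extra bridging arms, ideally at both doses. If benefit over the matching sham changes with vehicle, pick a winner within each vehicle.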